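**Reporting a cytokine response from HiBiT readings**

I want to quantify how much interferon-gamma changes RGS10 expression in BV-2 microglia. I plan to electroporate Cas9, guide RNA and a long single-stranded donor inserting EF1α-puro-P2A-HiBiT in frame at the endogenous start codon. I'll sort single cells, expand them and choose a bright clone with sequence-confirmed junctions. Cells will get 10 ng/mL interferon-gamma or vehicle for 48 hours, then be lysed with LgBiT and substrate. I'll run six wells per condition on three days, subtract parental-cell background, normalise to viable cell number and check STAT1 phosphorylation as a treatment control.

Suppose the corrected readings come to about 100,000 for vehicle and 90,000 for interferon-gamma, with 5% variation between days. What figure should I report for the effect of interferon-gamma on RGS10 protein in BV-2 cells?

Let's draw the edited locus from left to right. We have the native RGS10 promoter, then the inserted EF1α promoter, puromycin resistance, P2A, HiBiT and the RGS10 coding sequence. Now we ask which promoter makes the transcript that produces our light. It is EF1α, a strong constitutive promoter. P2A separates the resistance protein from HiBiT-RGS10 during translation, but both come from that same message.

So we have bypassed the normal transcriptional control of RGS10, and replaced its 5′ untranslated region too. Could enough regulation survive? Nearby chromatin, the retained 3′ untranslated region and protein turnover might still have some influence. But for this to be a faithful reporter, the response would have to be almost entirely independent of the native promoter, which is a poor assumption for cytokine signalling. Unedited cells could show a large fall while this clone barely moves.

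Our controls don't resolve that. Correct junctions confirm the intended insertion, phosphorylated STAT1 confirms signalling, and a bright clone mostly reflects strong EF1α activity. Even if the 10% drop is reproducible against 5% daily variation, it could reflect EF1α output, general translation or protein stability.

We therefore have no figure to report for native RGS10 in BV-2 cells. We can only say that EF1α-driven HiBiT-RGS10 signal fell about 10% in this clone, which would probably understate any transcriptional repression. To get the real figure, we should treat parental cells identically and run a validated quantitative western blot, supported by RT-qPCR. For a reporter, we should insert HiBiT alone, without the promoter cassette, and validate it against parental cells.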